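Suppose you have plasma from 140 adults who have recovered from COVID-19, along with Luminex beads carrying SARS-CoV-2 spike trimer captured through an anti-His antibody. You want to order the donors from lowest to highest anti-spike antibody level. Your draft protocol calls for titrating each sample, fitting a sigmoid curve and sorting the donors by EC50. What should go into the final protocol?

**1. Will sorting by EC50 give the order you want?**

No. In this assay, EC50 agrees weakly or not at all with an independent quantitative antibody test. Signal at a single dilution and area under the titration curve (AUC) both agree well.

**2. Imagine two curves with the same midpoint, one plateauing at 20,000 fluorescence units and the other at 200. What does EC50 make of them?**

It scores them as equal, because it marks the halfway point of each sample's own curve. Plasma plateaus in this assay can lie orders of magnitude apart, and discarding that height is the likely reason EC50 ranks poorly.

**3. What should you measure instead?**

Dilute each plasma 1/100, a workable choice, and include antigen-free beads in every well. Calculate log(spike-bead signal / empty-bead signal). Titrate a positive pool on each plate to track drift. If you needed sample curves, you would subtract the empty-bead signal and calculate AUC over one shared log-dilution range. Here you need only an order, so run the 140 donors at 1/100 and sort by the log ratio.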